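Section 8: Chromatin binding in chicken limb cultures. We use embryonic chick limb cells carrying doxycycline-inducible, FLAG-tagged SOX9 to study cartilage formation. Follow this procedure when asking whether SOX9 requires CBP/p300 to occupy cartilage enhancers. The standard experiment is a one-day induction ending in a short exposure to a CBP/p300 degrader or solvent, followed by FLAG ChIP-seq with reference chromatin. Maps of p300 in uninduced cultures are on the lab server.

1. Rehearse the full schedule and quantify nuclear FLAG in both conditions on an unsaturated immunoblot. Confirm that the degrader works in chick cells. Even short-term loss of CBP/p300 can drive a transgene higher, so identical doxycycline does not guarantee identical SOX9. This behaviour is documented in only one line, and its masking of lost binding is inferred, so let your blot decide.

2. Where levels differ, test a range of doxycycline concentrations with the degrader and select the one matching the solvent culture, ideally near natural SOX9 levels. This step matters most. Below saturation, signal ≈ abundance × binding per molecule, so a quarter more protein would cancel a one-fifth drop in binding. Reference chromatin corrects technical variation only, and replicates merely reproduce the bias. Saturation and cooperativity also make division by FLAG intensity unsafe. Skip the titration if levels already agree.

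3. Prepare ChIP samples at the selected concentrations and blot a portion of each for FLAG, CBP and p300. Primary cultures vary, so both the match and the depletion must hold in the batch being sequenced.

4. Classify sites as rich or poor in p300 using the uninduced maps, and compare signal in each class. Do not judge by peak totals, since protein displaced from its normal targets can spread into numerous weak peaks.

5. Cross-check with a catalytic inhibitor or a SOX9 variant unable to contact the coactivator, to guard against effects peculiar to the degrader. Measure abundance again and titrate each variant independently, as required doses can differ by an order of magnitude or more.

6. Word the conclusion to fit the controls. Retained occupancy with matched SOX9 and proven depletion means CBP/p300 is largely unnecessary for maintaining binding during the exposure. Without a FLAG measurement, record only that signal did not change at equal inducer doses. If FLAG rose, dependence remains possible and the experiment must be redone at matched levels.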